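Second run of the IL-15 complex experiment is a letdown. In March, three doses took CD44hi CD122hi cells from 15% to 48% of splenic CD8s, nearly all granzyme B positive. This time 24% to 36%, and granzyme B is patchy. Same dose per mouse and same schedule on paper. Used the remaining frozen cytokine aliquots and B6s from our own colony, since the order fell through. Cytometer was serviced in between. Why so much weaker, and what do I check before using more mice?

My best bet is that the frozen aliquots delivered less active complex, since both expansion and granzyme B fell. That cannot explain the baseline rising from 15% to 24%, though, so the mice probably differed too. Colony animals are often older than purchased ones, and CD44hi CD122hi cells accumulate with age. A higher baseline shrinks the fold change, but would not by itself lower the endpoint to 36%.

Start with the records. Compare age, sex and weight, because the same dose gives a 30 g mouse a third less per gram than a 20 g mouse. Check the aliquots for previous thaws, dilute storage or missing carrier protein, and ask how the complex was actually made. Confirm the interval from last dose to harvest, as granzyme B falls quickly once stimulation fades. Spleen weights and absolute counts, if recorded, will show how much expansion you really got.

The deciding test is an in vitro titration of leftover material against fresh IL-15 and IL-15Rα-Fc, complexed for 30 minutes at 37°C. Use CTLL-2 proliferation, or stimulate spare splenocytes for 15 to 20 minutes and read pSTAT5 in CD44hi CD8 cells. Run about eight threefold dilutions, since saturating doses hide lost potency. If the old material needs several times more, replace it. If the curves overlap, suspect the mice or the injections. If none is left, buy both components fresh.

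The service is the least likely cause, although it could shift your gates and dim granzyme B. Compare bead QC across it, then regate both runs using each sample's naive CD8s as the reference. Granzyme B varying between mice alongside expansion suggests marginal dosing or missed injections, whereas weak staining in well-expanded samples points to the stain or detector.

Then pilot fresh complex against PBS in three mice each, matched to March for age, sex and supplier and dosed by weight. Store the new stock as single-use aliquots with carrier at −80°C.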